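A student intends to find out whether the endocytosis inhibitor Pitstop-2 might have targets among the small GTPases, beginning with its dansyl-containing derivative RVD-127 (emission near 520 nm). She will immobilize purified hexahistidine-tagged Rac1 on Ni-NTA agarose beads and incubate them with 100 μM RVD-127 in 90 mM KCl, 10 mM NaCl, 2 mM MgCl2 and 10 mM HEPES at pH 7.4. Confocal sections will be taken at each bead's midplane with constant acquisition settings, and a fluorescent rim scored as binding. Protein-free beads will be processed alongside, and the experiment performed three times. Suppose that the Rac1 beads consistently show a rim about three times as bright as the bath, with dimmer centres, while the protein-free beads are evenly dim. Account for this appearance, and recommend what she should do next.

The obvious reading is that RVD-127 binds the immobilized Rac1, so fluorescence builds up where the protein is. The dimmer centre fits this. Although agarose is porous, a tagged protein loaded below the bead's capacity is captured by the first nickel sites it meets and becomes concentrated in an outer shell. A midplane section shows that shell as a ring.

That reading would fail if the compound simply stuck to Ni-NTA agarose, or if refraction at the bead's edge produced a bright outline. Either effect would also appear on protein-free beads imaged with the same settings, yet these are evenly dim. Dansyl also fluoresces more strongly in a nonpolar environment, so threefold brightness need not mean threefold concentration. However, that enhancement would itself come from the probe contacting protein, so it affects quantification while leaving the evidence for binding intact.

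The straightforward interpretation therefore holds: RVD-127 associates with the Rac1 on the beads, making Rac1 a reasonable candidate target for Pitstop-2. She should next test whether unlabelled Pitstop-2 reduces the rim, with solvent matched, and titrate RVD-127 to look for saturation. Beads carrying equal amounts of other small GTPases, such as Ran, and an unrelated hexahistidine-tagged protein will show how selective the interaction is. A nucleotide exchange or effector-binding assay with Pitstop-2 itself can then establish whether binding alters Rac1 function.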